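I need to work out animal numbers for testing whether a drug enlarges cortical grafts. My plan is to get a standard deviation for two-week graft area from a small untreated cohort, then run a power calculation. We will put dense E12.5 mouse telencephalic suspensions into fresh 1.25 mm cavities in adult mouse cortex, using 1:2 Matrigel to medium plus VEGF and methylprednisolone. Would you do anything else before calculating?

A quick calculation could commit you to extra mice by treating avoidable carrier variation as biological noise. Both 1:2 and 1:3 often leave gaps, and their graft sizes scatter more than those made with 1 part Matrigel to 4 parts medium. That mix also gives bigger grafts than 1:3 or 1:5.

Switching is not guaranteed to reduce your scatter, because labs disagree in their results. Make your preliminary cohort a comparison of 1:4 and 1:2, with several mice apiece and the same lot, cell density, volume and handling. Measure area, gaps and variability at two weeks without knowing the assignments.

Then take the standard deviation, s, from the mix you will use. For 80% power at a two-sided 5% level, you need roughly 16 × s²/d² mice per group, where d is the smallest area difference that matters. A small cohort estimates s loosely, so allow a margin. Budget and run both drug and vehicle groups at 1:4, unless 1:2 fills at least as well for you.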